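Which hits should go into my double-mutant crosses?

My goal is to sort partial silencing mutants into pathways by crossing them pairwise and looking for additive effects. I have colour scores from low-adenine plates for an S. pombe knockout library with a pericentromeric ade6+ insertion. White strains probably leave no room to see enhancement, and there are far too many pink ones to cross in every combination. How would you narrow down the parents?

Most people would start with the most convincing pinks, but that class is poorly enriched for silencing genes, perhaps because many knockouts just alter pigment. Each irrelevant parent then wastes a whole row of crosses, and its lack of additivity could be mistaken for a shared pathway.

Go back to the full library and stamp four copies of each strain on PMG without adenine, keeping the other supplements. Include wild type, sir2Δ and clr4Δ. Give them around five days at 32°C, until sir2Δ stands out from wild type. Bin growth as strong, intermediate, barely increased or unchanged, and shortlist the first two bins regardless of colour. Don't save slots for favourite pinks.

Colour would have found the strong mutants about equally well. Your parents will mostly come from the intermediate bin, where growth gives something like fourfold better enrichment for known silencing genes. That figure isn't widely tested, so compare known genes over total strains in your own bins.

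Before crossing, check each knockout by PCR and look for at least a twofold rise in native centromeric RNA.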